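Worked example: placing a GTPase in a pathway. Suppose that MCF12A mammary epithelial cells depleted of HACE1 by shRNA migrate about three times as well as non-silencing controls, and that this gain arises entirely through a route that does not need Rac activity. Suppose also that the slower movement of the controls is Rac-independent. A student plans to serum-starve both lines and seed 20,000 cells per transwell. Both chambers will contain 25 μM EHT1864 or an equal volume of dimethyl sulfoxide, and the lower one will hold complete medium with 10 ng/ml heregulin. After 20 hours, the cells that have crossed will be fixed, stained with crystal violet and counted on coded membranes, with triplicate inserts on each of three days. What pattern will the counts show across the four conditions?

I start with 20,000 cells on each membrane. Each can stay on top, die, cross, divide or drop into the lower well, and I count only those attached underneath at 20 hours.

Before crossing, cells could be lost to nonspecific EHT1864 toxicity, which would look like Rac blockade. To erase a threefold gap, though, the drug would have to remove about two thirds of the depleted cells while sparing the controls. At 25 μM, an ordinary working concentration, for under a day and with complete medium below, I consider that unlikely. A modest loss shared by both lines would preserve the ratio.

During crossing, the drug inhibits Rac, but neither line needs Rac to move, so both should arrive at their usual rates. After crossing, division could inflate the vehicle counts slightly, but starved cells have little time to re-enter the cycle and divide. These adherent epithelial cells should mostly stay on the underside through fixation and staining, so I expect little loss there.

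I therefore expect counts, relative to vehicle-treated controls, of about 1 for controls with vehicle, 1 for controls with EHT1864, 3 for HACE1-depleted cells with vehicle and 3 for depleted cells with EHT1864. The threefold advantage persists with the inhibitor.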